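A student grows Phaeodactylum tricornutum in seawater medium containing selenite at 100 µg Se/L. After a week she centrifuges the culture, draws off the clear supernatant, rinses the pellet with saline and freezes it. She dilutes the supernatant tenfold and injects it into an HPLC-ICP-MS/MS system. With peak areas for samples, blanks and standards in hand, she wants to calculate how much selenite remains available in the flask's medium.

A selenite peak counts all the selenite in the injected liquid, wherever it originated. Its meaning therefore follows from tracing what entered the vial.

Begin with a cell extract. Its selenite mass is M = I + S + CV, where I is the internal amount, S is the amount released from surfaces, C is the concentration in the medium and V is the volume of medium trapped in the pellet. Saline washing shrinks CV but can leave S, so reading M as I overstates the internal pool. Anyone seeking I should use three centrifugal washes containing 25 mM phosphate, then check that extract selenite approaches a plateau while organic peaks persist.

Now trace this student's sample. She injected supernatant drawn off before any rinse, and the quantity she wants is C itself. Both I and S stayed with the pellet. Neither contributes to her peak, and no change to the pellet wash could alter it. Ordinary calibration is therefore correct.

1. Fit standards prepared in equally diluted, selenium-free medium to A = kc + b, where A is peak area, c is injected concentration, k is the slope and b is the blank response.
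2. Invert the line for each sample to obtain c = (A − b)/k.
3. Undo the tenfold dilution, which gives C = 10(A − b)/k.
4. Spike an aliquot with selenite and confirm that the same peak grows by the expected amount, since salt can affect both retention and response.
5. Multiply C in µg Se/L by the medium volume in liters to obtain the micrograms of selenium remaining as dissolved selenite.

She can report that value directly, with the variation among replicate flasks.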